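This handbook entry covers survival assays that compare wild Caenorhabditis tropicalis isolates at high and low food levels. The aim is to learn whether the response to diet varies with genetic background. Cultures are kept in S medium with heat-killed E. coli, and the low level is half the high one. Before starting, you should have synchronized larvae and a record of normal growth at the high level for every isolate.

1. Rear every isolate at the high level, then wash the young adults and assign their diets. This step matters most. Killed food may only just meet larval needs, and halving it can cause dauer arrest even though live bacteria can be diluted much further.
2. Standardize heating, storage and worms per milliliter, because each may change the minimum ration.
3. Run a pilot before any restriction of larvae. Offer each isolate 200, 100, 75, 50 and 25 percent of the high level, both killed and live. The narrow margin is only sparsely documented in C. elegans, and this species may differ.
4. Tally adults each day for a week, and expose a sample of thin, dark, non-pumping larvae to 1 percent SDS. Survival distinguishes dauers from slow growers.
5. Accept a larval ration only if nearly all worms of every isolate mature. Otherwise, selection for escaping arrest could look like a genetic difference in longevity.
6. Check for adulthood before survival counts, and requalify each food batch, since preparations vary.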